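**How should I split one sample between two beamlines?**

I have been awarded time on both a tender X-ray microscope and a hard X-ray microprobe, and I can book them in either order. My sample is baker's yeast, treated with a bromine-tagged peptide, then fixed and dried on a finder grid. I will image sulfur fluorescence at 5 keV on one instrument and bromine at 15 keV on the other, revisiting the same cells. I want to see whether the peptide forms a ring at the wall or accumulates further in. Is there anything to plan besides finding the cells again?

**Best answer**

A quick overlay could put your peptide inside the yeast when it never left the wall. Fixing and drying do not guarantee stable dimensions, and cells can shrink while being mapped at 5 keV. If you visit that station first, you may end up placing a contracted bromine ring within a larger, earlier silhouette. The grid bars would still match perfectly, because only the cells changed.

So **book the hard X-ray microprobe first and the tender microscope second**, and work as follows.

1. Before either visit, capture optical images of your chosen yeast. Set aside other cells for focusing and exposure tests at both stations.
2. Pick the lowest energy that yields a strong bromine peak. Its K edge is near 13.5 keV, so 14–15 keV is reasonable.
3. Get all the bromine maps, storing the whole spectrum per pixel. Should native elements reveal the cell shapes well enough, you can do without the other visit.
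4. Only then move to 5 keV for sulfur. Keep the time per pixel as low as a readable silhouette permits, as the yeast may contract while you scan.
5. Image the cells optically once more and measure their diameters. Watch also for silhouettes that are skewed or squashed along the slow direction of the raster.
6. Fit both datasets and bring them into register using the grid. Then set the sulfur edge against zinc or another native element from the first visit. If they are more than about a beam width apart, turn down the dose, or rely on the first visit's edge or your starting images.

Dose is the suspected cause, since a thin sample receives around ten times more at 5 keV than at 15 keV for the same fluence. That explanation is unproven, and results elsewhere are inconsistent. You can test your own conditions by mapping a spare yeast cell twice at 5 keV and seeing whether its edge moves.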